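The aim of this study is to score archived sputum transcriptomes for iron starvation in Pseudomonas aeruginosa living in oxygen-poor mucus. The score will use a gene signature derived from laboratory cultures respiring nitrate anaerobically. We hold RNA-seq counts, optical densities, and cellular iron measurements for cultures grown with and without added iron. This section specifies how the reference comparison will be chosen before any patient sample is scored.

We will first require that reference cultures both grow and induce PrrF, checked by RT-qPCR. Poor growth and low cellular iron will not qualify them, because on nitrate, iron omission nearly arrests cells while barely inducing PrrF or pvdS.

If ours fail, we will compare 10 µM calprotectin against buffer for 8 hours in medium containing 5 µM Fe(II) and 1 mM calcium. This Fe(II)-binding protein should permit growth and strongly induce both markers. Because laboratories report mixed outcomes, we will verify that before deriving the signature, and flag genes responsive to other metals it binds.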